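Oiling the rim of a tiny hole helps an artificial membrane seal across it for electrical recording. A silicone oil mixture works for pure lipid, but a lipid-polymer blend can leak with it, possibly because of residual oil. The polymer gets the blame, although hexadecane alone suits both. More generally, an inherited preparation can make any new material look inferior.

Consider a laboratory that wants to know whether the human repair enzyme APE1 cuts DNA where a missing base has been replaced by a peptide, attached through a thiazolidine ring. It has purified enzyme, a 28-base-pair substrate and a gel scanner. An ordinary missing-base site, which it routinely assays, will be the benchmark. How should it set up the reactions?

With a familiar benchmark beside an unfamiliar candidate, it is tempting to use the benchmark's recipe for both, and so mistake a poor fit for poor ability. The reaction buffer is the oil in this story, and the peptide-bearing DNA is the blend. In standard buffer, at pH 7.5 with 10 mM magnesium chloride, even micromolar APE1 barely cuts it, inviting a false verdict of resistance.

Test both substrates in that buffer and also at pH 6.8 with 0.1 mM magnesium chloride. For reasons still unknown, the second permits slow cutting, which saturates at about 20 nM enzyme. Sample for 40 minutes at 30°C, alongside enzyme-free tubes. Then label the strand's 3′ end and confirm that the released fragment, slowed on the gel, still carries its peptide.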